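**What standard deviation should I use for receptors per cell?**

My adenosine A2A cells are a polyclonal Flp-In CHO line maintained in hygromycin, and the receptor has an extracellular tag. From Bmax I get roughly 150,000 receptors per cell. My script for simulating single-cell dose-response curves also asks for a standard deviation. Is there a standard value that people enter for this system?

**Best answer:** The same Bmax can come from cells that all carry 150,000 receptors or from half carrying none and half averaging 300,000. Flp-In plus hygromycin rules out neither. Some receptors give tight pools and others give enormous ranges, so there is no established default.

Stain your tag and check by flow, using parental CHO to define negative. Until then, hold the overall mean constant and test 0–50% negatives, with lognormal expressers whose standard deviation is 0.35–1.5 times their own mean. If your conclusions differ across those runs, you need the histogram before reporting them.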